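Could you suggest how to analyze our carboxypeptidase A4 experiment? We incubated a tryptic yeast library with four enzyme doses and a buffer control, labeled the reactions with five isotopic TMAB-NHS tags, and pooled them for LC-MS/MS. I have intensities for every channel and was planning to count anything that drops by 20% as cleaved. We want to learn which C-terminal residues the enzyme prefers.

Leave out every peptide with Cys, Tyr or His anywhere in it, unmodified forms included. Tag impurities can iodinate Tyr and His and cyanylate Cys, depleting the ordinary peak differently in each channel, so your cutoff could be crossed without cleavage. Search for iodine additions (+125.897, +251.793 Da) and cyanylation (+24.995 Da), but exclude even without hits. Score the remainder as 1 − enzyme/control, requiring a dose trend. Report those residues, including C-terminal Tyr, as untested. Reinstate them only if identical untreated aliquots read equally across your tags with negligible side products.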